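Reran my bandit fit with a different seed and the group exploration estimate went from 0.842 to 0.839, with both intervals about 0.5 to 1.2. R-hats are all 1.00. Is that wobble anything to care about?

No, that is ordinary Monte Carlo noise. A shift of 0.003 is tiny against an interval about 0.7 wide, and it is about what you'd expect from a few thousand effective samples. With R-hats of 1.00, and assuming no divergence warnings, keep either run, record the seed and report 0.84 with its interval.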